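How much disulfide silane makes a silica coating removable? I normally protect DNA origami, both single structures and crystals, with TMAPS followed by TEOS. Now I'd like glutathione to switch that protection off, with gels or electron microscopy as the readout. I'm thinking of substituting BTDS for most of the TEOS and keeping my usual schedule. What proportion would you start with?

Replace all the TEOS with BTDS, and keep the TMAPS. Substituting most of it can leave you stuck: on origami crystals, a coating grown with a fivefold molar excess of BTDS over TEOS does not dissolve in glutathione. BTDS alone gives protection that glutathione disrupts.

Your dose and schedule need changing too. For single structures, a workable start is 50 µL at 50 nM, with TMAPS at sixfold excess over nucleobases and then undiluted BTDS at 125-fold. Rotate for four days, as several hours leaves them unprotected. Crystals use a separate recipe lasting about a day.

Blends don't behave the same in every lab, so if one appeals to you, run it against pure BTDS on your own structure at equal dose and time. Give each three hours with or without fresh 10 mM glutathione, wash, and allow three hours in magnesium-free Tris-acetate-EDTA. Include bare origami for reference. You want intact structures without glutathione and broken ones with it. Unless your blend delivers both, leave the TEOS on the shelf.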